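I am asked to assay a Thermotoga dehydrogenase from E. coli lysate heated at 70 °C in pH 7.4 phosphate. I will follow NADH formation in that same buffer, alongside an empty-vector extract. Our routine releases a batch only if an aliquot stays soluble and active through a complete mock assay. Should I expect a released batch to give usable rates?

Background from host dehydrogenases is covered by the empty-vector extract.

I am relying on protein selected for heat survival, which doesn't promise solubility under new conditions. For uncertain reasons, heat-enriched geranylgeranyl reductase can largely precipitate on going from pH 7.4 to 5.5 and so appear inactive. It calls for unheated affinity purification, neutral elution and acidification only at setup.

That loss takes a move into acid, and my enzyme stays at pH 7.4 throughout. Any released batch will also have shown that it works under my conditions. Heat enrichment is reasonable here, so I expect usable rates. I'll heat, spin and assay the supernatant in the same phosphate as usual.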